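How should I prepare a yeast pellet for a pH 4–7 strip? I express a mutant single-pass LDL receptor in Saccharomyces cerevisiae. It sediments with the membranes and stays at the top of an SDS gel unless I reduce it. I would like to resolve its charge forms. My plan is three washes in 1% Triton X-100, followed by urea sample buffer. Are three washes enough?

Leave the Triton out altogether. It can enlarge membrane-anchored, disulfide-linked aggregates until focusing buffer cannot dissolve them, so you could discard most of your receptor in the clarifying spin. Skip washing or rinse with detergent-free lysis buffer. Then mix the membranes directly with 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature, and spin. CHAPS is fine in this complete mixture. The evidence covers few proteins, so blot equal proportions of supernatant and SDS/DTT-boiled pellet to see where yours ends up.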